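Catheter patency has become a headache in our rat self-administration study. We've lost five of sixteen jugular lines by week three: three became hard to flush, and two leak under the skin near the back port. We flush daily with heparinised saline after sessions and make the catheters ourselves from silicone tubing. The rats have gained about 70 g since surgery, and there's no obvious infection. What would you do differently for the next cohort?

I'd first add slack and strengthen the port joint, since growth can both pull on that connection and displace the tip. Leave a generous subcutaneous loop, sleeve the tubing where it meets smooth, deburred metal, and pressure test every catheter. Place the tip just above the right atrium, about 3 cm in for a 300 g rat, anchored at a silicone bead.

The stiff lines probably have clots or fibrin sheaths. Flush before and after sessions with 0.1 to 0.2 ml of 30 U/ml heparinised saline, disconnecting under positive pressure. Never force a flush, which can split the tubing.

Inject dye through the five failed lines at necropsy to distinguish splits, blockages and displaced tips. If losses continue, switch to rounded-tip polyurethane, and implant 20% extra rats.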